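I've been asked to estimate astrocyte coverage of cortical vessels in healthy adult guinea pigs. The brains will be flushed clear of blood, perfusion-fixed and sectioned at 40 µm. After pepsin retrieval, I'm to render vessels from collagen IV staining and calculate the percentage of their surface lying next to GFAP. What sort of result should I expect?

Autofluorescent red cells are the usual worry in vessel imaging, but the flush will remove them.

What holds my attention is that I must stain through a covering in order to measure that covering. A probe that is shut out makes its target seem scarce, especially where the barrier is tightest. I remember that a reagent directed at the inside face of a transporter inhibits it only partly until detergent opens the cell membrane sufficiently, even with plenty of reagent outside.

Here the barrier would be astrocyte wrapping, and the excluded probe my collagen antibody. I'd lose the best-covered vessels and get a plausible but low figure. For illustration, if I missed a fifth of the surface with 90% coverage, and the rest had 40%, I'd report 40% for a true 50%.

In perfusion-fixed adult rat brain, GFAP-rich segments often stain weakly or not at all for collagen IV, even without injury and after pepsin. The access explanation is untested, and for guinea pigs I can only suspect an underestimate. To find out, I'll label vessels independently in pilot animals, starting with a cold dextran–acrylamide cast. It must run unbroken through GFAP-dense stretches and leave GFAP comparable to ordinary fixation, since in mice tomato lectin can skip vessels and fluorescent gelatin can cut GFAP-positive area. Then I'll compare coverage over the whole cast with coverage over collagen-positive segments alone, using one contact distance.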